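A plant virologist who sees paired shells in a micrograph naturally assumes that they are geminivirus particles, which consist of two fused halves. Yet mutants unable to fuse still make pairs, probably tethered by DNA, and counting these can make defective assembly look normal. Different objects can share one outline.

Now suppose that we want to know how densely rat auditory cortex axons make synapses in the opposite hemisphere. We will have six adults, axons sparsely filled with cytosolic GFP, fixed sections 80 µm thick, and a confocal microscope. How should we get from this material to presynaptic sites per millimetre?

Counting beads along the axon is tempting, but again we would be trusting a contour, and admitting whatever imitates it. The bead is our pair of shells, and the synapse is the junction that makes it real. In mice, swellings can lack synapses, inflating the count, while synapses between swellings go unseen. Findings differ among labs, so in rats this is a suspicion to test.

Whereas the virologist can inspect the junction in the same picture, we need another instrument, and no borrowed factor will substitute. Relocate some axons in volume electron microscopy, using blood vessels as landmarks. Multiply swelling density by the fraction of swellings that are synaptic, and divide by the fraction of presynaptic sites seen optically. Without that calibration, report varicosity density with a range covering both errors.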